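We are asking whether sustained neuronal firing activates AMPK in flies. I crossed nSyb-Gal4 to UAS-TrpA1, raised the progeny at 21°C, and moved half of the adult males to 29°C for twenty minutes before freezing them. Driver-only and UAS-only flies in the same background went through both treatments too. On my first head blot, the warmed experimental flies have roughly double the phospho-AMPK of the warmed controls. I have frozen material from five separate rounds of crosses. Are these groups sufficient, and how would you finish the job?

Your groups are sufficient. Parental controls fall short for this readout when Gal4 drives an RNAi hairpin, because hairpin expression in neurons can by itself raise head phospho-AMPK by about the amount you see. Although the evidence is limited, such experiments call for a driven hairpin with no fly target as a check. Your transgene encodes a warmth-activated channel, and nothing in the cross induces RNAi, so you can use the standard comparison of genotype and temperature.

1. Prepare head lysates from all six groups in each round. Keep the heads frozen until lysis and use phosphatase inhibitors, because AMPK phosphorylation changes quickly during handling.
2. Load each round's six samples on one gel, so that transfer differences cannot masquerade as treatment effects.
3. Probe for phospho-AMPK, total AMPK and a loading control, using exposures in the linear range. Calculate the phospho-to-total ratio for every sample.
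4. Within each genotype and round, divide the ratio at 29°C by the ratio at 21°C. The two parental genotypes tell you what warming does without driven channel expression.
5. Divide the experimental flies' warming response by each parent's warming response. Test these contrasts as the genotype-by-temperature interaction on log-transformed phospho-to-total ratios, with round as a block.
6. Report both contrasts with confidence intervals, counting the five rounds as your replicates. Show the 21°C values too, so that readers can see whether the genotypes differed at baseline.

If the experimental flies respond more strongly than both parents, the ordinary reading holds: activating neurons through TrpA1 raises head AMPK phosphorylation beyond the effect of warmth alone. Everything you need to test this is already in your freezer.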